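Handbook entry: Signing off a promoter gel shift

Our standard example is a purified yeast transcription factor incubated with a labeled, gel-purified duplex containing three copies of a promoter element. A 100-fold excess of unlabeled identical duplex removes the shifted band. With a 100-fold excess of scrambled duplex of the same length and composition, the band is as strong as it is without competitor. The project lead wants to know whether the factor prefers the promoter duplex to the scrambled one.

1. Look at the scrambled lane first. When both competitors erase a shift, sheer excess may be masking a preference, and both strands, the duplex and scrambled controls need direct affinity measurements. Here the scrambled DNA left the band intact, so that ambiguity is absent.
2. Quantify each band against the lane without competitor, as usual. Equal doses with such different effects show that the scrambled duplex binds much more weakly.
3. Report that the factor prefers the promoter duplex to this control in vitro. The gel tested exactly that comparison, so no further assay is needed.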